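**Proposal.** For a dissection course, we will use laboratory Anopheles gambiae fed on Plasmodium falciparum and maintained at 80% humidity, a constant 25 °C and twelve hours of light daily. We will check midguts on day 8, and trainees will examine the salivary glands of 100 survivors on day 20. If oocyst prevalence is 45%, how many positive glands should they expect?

**Review.** The forecast runs from a midway marker to a finished product, and such forecasts are too hopeful when many starters fail to finish. For this parasite, that happens in heat. Above 28 °C, established infections increasingly fail to reach the glands, and at 30 °C only about 14% of oocyst carriers ever become gland-positive.

Your cages, however, will be at 25 °C. At such moderate temperatures, nearly every oocyst carrier in this laboratory pairing goes on to have sporozoites in its glands. Day 20 is also comfortably beyond the median development time of about twelve days. Use oocyst prevalence directly, then, and plan the class around roughly 45 positives, give or take ordinary sampling variation.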